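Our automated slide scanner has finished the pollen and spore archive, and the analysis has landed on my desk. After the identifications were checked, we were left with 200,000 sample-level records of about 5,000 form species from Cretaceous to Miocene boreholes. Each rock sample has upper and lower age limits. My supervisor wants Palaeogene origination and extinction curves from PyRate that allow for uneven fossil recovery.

The scanner changes how the records were gathered, but I still have dated occurrences of thousands of taxa. Metropolis-Hastings will crawl, so the origination and extinction times need Gibbs sampling.

The big choice is whether to include -mG. Pollen types differ in durability, which makes Gamma-distributed preservation attractive. Under Gibbs, though, I could get ten beautiful traces with incompatible preservation rates, probably because the richer model mixes badly. Looking at just one, I would never know. The evidence comes from marine genera and is too thin to supply a correction. So -mG stays out, unless long independent runs with it agree.

First, I'll include the Cretaceous and Miocene samples to keep edge effects away from the Palaeogene. I'll randomise ages ten times, treating each rock sample as a collection whose grains share one age.

Second, -PPmodeltest will pick the preservation model, with stages as the bins if it varies over time. I'll estimate the prior's rate through -pP 1.5 0, a separate use of the gamma distribution that I can keep.

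Third, each Gibbs run gets 10 million iterations and 10% burn-in, plus whatever it takes to lift every effective sample size over 200.

Fourth, I'll draw all ten sets of preservation rates on one figure and go through the bins. It would be easy to blame wide scatter on borehole dating and pool it away. Separate chains given exactly the same ages will tell me whether the sampler is responsible.

Fifth, I'll put a manageable subset through both samplers. Without -mG, I expect rates and times to hug the one-to-one line.

Sixth, since Gibbs smooths away detail in diversification, I'll take each replicate's mean times from -ginput into LiteRate, start with 200 million iterations, check convergence and pool after burn-in.

My write-up has to admit that I ignored preservation differences among lineages, whatever the samplers' agreement. If fragile pollen types matter to our conclusions, I'll examine smaller groups with Metropolis-Hastings and -mG.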